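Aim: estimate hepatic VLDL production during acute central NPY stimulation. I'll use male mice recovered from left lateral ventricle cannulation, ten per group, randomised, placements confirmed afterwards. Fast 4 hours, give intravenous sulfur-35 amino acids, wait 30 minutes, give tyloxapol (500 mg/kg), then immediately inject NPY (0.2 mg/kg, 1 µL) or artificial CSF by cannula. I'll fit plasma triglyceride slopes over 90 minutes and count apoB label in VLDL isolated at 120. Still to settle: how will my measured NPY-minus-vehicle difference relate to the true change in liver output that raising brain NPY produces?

I start with what the slope contains. Tyloxapol traps triglyceride-rich particles from both liver and gut, and NPY strongly stimulates feeding, so a meal would add chylomicrons preferentially in the treated group. But these mice are fasted, and nothing in the plan returns their food. With food withheld through the last sample and no crumbs in the cage, residual gut input should be small and similar between groups.

Could NPY change clearance and mimic a change in production? That would need substantial lipolysis to persist, and 500 mg/kg tyloxapol blocks nearly all of it over this period. I would not expect meaningful bias there.

Then I consider timing. The label has a 30-minute head start, so some labelled apoB is made and secreted before NPY arrives. That shared contribution could dilute the percentage difference in counts, although much of the early secreted VLDL will be cleared before the block. A delayed response would also make the fitted slope understate the peak effect, but central NPY acts within minutes, and a substantial hepatic lag would show as curvature.

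I therefore expect the measured difference to track the true average change in liver output at this dose, in both direction and approximate size, including a result near zero if there is no effect. Multiplying the slope difference by plasma volume, roughly 40 mL/kg, gives the change in triglyceride secretion. ApoB counts give a relative measure of newly made particle secretion, helping distinguish more particles from more triglyceride per particle.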